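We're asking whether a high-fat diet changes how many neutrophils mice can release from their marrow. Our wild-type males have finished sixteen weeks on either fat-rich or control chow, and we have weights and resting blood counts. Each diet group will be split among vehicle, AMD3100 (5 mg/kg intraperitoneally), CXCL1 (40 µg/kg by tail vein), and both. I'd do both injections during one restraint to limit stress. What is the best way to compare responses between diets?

The most important change is to handle each mouse twice, with AMD3100 first and CXCL1 20 minutes later. Delivered together, your doses can be rapidly fatal even to normal mice, although they have been tolerated with that gap. Treat back-to-back injections as simultaneous, and don't assume that intraperitoneal AMD3100 removes the risk.

This warning rests on limited evidence, and findings elsewhere are inconsistent. Its relevance to obese mice is unknown, so begin by checking tolerance yourself.

1. Set humane endpoints with your animal care staff, and choose a few mice from each diet for a pilot.
2. Collect baseline blood and give AMD3100. Return each mouse to its cage for 20 minutes, then inject CXCL1 by tail vein. Don't shorten or reverse the sequence, since neither variation is established.
3. Observe continuously after CXCL1. Should any mouse become distressed, halt dosing and review the dose, route and interval.
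4. If the pilot goes well, give every experimental mouse two injections at that spacing, using vehicle where needed. This also matches handling across groups.
5. Count from the second injection, taking small samples at one, two and three hours. The diets may peak at different times.
6. Prepare for a rise of around eightfold with single agents and 10- to 14-fold with the staggered combination in normal mice. The effect is roughly additive, so one extra twofold dilution is a sensible start for combination samples. Let the pilot refine it.
7. Calculate fold mobilization as each animal's absolute neutrophil count divided by its own predose count. Verify that combination mice remain well and exceed both single-agent groups.

Compare the diets on both absolute counts and fold changes. If fat feeding raises the resting count, the same number of released cells will produce a smaller ratio, which you could mistake for impaired release.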